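A null mutant is meant to show what an animal does without a gene. Yet flies with a classic deletion in the engulfment receptor Draper prune their neurons almost normally, inviting a hunt for a backup receptor. The deletion leaves some protein, probably enough for the job, since a true null disrupts pruning consistently.

Likewise, the inhibitor LDN-193189 silences the messengers SMAD1/5 when cells receive one growth factor, BMP, but only dampens them with another, TGF-β. Their contribution can therefore be underestimated. The mechanisms differ, but each experiment treats a reduced activity as a missing one.

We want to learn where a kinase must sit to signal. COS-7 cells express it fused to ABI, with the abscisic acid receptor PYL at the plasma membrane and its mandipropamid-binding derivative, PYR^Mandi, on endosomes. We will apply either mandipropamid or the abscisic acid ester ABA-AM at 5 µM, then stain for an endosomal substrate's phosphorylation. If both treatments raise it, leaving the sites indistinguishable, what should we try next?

The comparison assumes that a few mutations have erased a protein's old function. Whatever survives can produce an effect that gets credited to something else. PYR^Mandi is the supposed null here, and a relay from membrane to endosome would be the tempting backup receptor. A little kinase delivered straight to endosomes could explain the staining without any relay.

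Such delivery is expected: 5 µM ABA-AM weakly recruits ABI to PYR^Mandi even with PYL competing, probably because the altered pocket retains some affinity. Mandipropamid has no detectable effect on PYL. The SMAD problem is fixed by adding a second inhibitor, but this one calls for less drug. Titrate ABA-AM downward, trying 200 nM, which holds stray binding under 10%. Measure kinase at both sites before and after treatment, and repeat the staining in cells lacking PYR^Mandi. Pursue a relay only if phosphorylation persists there.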